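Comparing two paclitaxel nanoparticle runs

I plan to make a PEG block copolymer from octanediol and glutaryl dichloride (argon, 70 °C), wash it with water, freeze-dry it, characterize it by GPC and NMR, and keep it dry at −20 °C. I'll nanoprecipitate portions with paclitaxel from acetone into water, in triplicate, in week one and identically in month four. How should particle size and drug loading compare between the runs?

In nanoprecipitation, size and loading depend mainly on block lengths, polymer and drug concentrations, the solvent ratio and mixing. With the procedure fixed, the question is whether the polymer changes between runs.

Its octanediol glutarate block is a polyester, so hydrolysis could in principle shorten the chains. That requires water and is accelerated by heat, acid or base. Your wash removes residual HCl and quenches leftover acid chloride, freeze-drying removes nearly all the water, and −20 °C slows any remaining reaction greatly. Aliphatic polyesters of this kind generally take weeks to months to degrade appreciably even in warm water, so four months dry and frozen should cause negligible chain scission. Your original GPC and NMR results should still describe the material.

Expect essentially the same particle size and paclitaxel loading in month four as in week one. Any difference should be comparable to ordinary preparation and assay scatter, roughly 5 to 10% for size and perhaps a little more for loading, with no systematic shift from storage.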